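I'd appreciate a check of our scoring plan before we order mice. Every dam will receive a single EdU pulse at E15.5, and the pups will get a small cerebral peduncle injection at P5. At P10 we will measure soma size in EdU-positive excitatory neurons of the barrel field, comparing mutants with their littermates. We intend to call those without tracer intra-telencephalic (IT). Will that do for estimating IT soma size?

Yes, that will do. Calling unlabeled cells IT causes trouble when a sample includes neurons born at E12.5, which small subcortical injections miss and which would then receive an identity without evidence. Your pulse is at E15.5, so that cohort isn't among the cells you score. Production of extra-telencephalic neurons has also ended by then, and you are restricting the count to excitatory cells. A callosal injection would be unnecessary surgery. Score the tracer-negative, EdU-positive excitatory neurons as IT, and compare soma size between genotypes as planned.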